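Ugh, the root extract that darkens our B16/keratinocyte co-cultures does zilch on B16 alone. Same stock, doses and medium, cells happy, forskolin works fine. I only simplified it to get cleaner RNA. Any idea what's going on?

You've probably removed a keratinocyte signal. The extract may amplify something they release anyway, like α-MSH, or make them release more. Forskolin raises cAMP directly, so it works either way. Less likely, keratinocytes convert the extract into something active, or the effect needs contact, as with melanosome transfer.

First try priming the B16. Titrate α-MSH and take the highest dose that leaves melanin and transcripts at baseline (start around 0.2 nM), since full stimulation could mask the effect. Compare vehicle, extract, α-MSH and both together at 72 hours. If only the combination works, you have a potentiator.

Your extract may need a different signal, so if that fails, treat keratinocytes alone for 24 to 48 hours, spin down their medium, and give it to B16 for 48 to 72 hours, mixed 1:1 with fresh. Include medium from vehicle-treated keratinocytes, that same medium with extract added after collection, and your usual co-culture.

- If only medium from treated keratinocytes works, it's an induced signal or a metabolite. Pulse the keratinocytes with extract, wash, then collect again. Activity that persists favours a signal.
- If adding extract afterwards works too, it probably needs a factor that keratinocytes release anyway.
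- If neither works, try keratinocytes in a 0.4 µm Transwell, which catches short-lived signals. If only mixed cultures darken, suspect contact, and measure total melanin in cells plus medium to separate synthesis from transfer or retention.

Priming, conditioned medium or Transwells would all give you clean B16 RNA. If contact is essential and your keratinocytes are human, mouse-specific primers, including for the reference genes, let you measure B16 transcripts straight from the co-culture.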